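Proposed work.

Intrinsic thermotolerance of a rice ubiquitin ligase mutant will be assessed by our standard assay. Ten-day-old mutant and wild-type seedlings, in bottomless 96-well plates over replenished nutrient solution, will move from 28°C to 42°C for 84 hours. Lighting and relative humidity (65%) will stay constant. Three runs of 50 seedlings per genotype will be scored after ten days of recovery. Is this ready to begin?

Reviewer's comment. A setting that stays constant on the display need not stay constant for the organism. Air at a fixed relative humidity becomes more drying as it warms, and prolonged evaporation can exceed what even a well-watered plant takes up. Your shift more than doubles the vapor pressure deficit, so a mutant that simply transpires less could pass as intrinsically tolerant.

One addition is needed first. Shoots of young rice can dry lethally above submerged roots, which is probably why saturated air improves survival despite reducing cooling. Include a near-saturated arm for both genotypes, with the same replication, and pilot the duration so that neither arm gives universal death or survival. Report the genotype gap at each humidity. Shrinkage in moist air implicates water loss, and a residual gap suggests further protection.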